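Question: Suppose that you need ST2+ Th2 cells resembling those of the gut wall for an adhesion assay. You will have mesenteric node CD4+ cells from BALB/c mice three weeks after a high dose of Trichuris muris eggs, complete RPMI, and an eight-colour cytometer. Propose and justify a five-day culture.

Model answer: The responding cells are already committed, and only their final specialization is wanted. Signals that launch a cell along a lineage need not favour its maturation, so restarting the whole programme may expand the lineage while losing the desired state.

Whipworm infection has provided the launch, which anti-CD3/CD28 would repeat. After Heligmosomoides polygyrus infection, these antibodies make ST2+ Th2 cells both rarer and fewer despite added IL-33. The mechanism is unknown, so a similar loss with whipworm is a suspicion to test.

I would culture total CD4+ cells on uncoated plastic with just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, omitting anti-CD3/CD28, IL-4 and anti-IFN-γ. With Heligmosomoides-primed cells, TSLP improves yield only together with IL-25, so I would try that pair first. Control wells would receive IL-2 alone, or IL-2 and IL-33 with anti-CD3/CD28. Absolute numbers of GATA3+ST2+FOXP3− cells would settle the choice, and should be lower with the antibodies if the suspicion is right.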